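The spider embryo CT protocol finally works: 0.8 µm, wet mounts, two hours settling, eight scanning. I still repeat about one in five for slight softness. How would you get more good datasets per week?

I'd keep the protocol and move the settling off the scanner. Four good scans in five is respectable for wet mounts at 0.8 µm. Cutting each slot from ten hours to eight and a half gives about 18% more datasets, while eliminating every repeat would give only 25%.

- Mount the next embryo during the current scan and let it settle on its holder at cabinet temperature, shielded from the beam. Allow 20 to 30 minutes after transfer, checking on a few runs that this is enough.

- Fill nights and weekends, which is the biggest gain if the scanner sits idle. Use a sample changer, or stack two or three embryos in one tube and queue the positions.

- Try a few snug layers of reflective Mylar around the tube, checking rotation clearance. It reflects radiant heat from the source, which can soften fine detail even after settling. The gain is uncertain, so scan a spare wrapped, then unwrapped.

- Before committing eight hours, compare two projections at the same angle ten minutes apart. If the embryo has visibly shifted, wait or swap mounts.

- Before repeating a soft scan, retry the centre of rotation and drift correction. These often help when the tube wall is also blurred, whereas a sharp wall suggests the embryo moved.

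Track good datasets per week for a month, noting mount batch and start time in case failures cluster. If you still need capacity, reconstruct a good scan from three quarters of its projections, evenly spread. If your features survive, trial six hours.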